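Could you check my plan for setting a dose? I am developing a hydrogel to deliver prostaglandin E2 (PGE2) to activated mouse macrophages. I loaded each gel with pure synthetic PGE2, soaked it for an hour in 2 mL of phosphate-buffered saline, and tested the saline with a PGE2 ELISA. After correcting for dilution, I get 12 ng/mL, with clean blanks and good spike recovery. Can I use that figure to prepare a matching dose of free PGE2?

A PGE2 antibody can be misled by related lipids only when they are present. Activated macrophages release such cyclooxygenase products, which probably explains why their supernatants can read higher by ELISA than by mass spectrometry. Your saline received only synthetic PGE2 and never touched cells, so use your result. Multiply 12 ng/mL by 2.84 and prepare about 34 nM.

If you later need concentrations from the macrophage cultures themselves, check paired aliquots by isotope-dilution liquid chromatography with tandem mass spectrometry, since laboratories differ on whether the gap appears.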